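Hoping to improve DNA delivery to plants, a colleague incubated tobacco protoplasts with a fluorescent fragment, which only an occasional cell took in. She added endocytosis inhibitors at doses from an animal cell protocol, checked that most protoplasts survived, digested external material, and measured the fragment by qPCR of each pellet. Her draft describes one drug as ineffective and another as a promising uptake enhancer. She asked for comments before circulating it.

When uptake is rare, a pellet's genuine signal comes from very few cells, whereas every cell can contribute DNA if its membrane is injured. External digestion does not dependably erase that contribution. Neither conclusion is therefore secure. The enhancer probably causes damage, and the ineffective drug might combine real inhibition with slight leakage.

She should first count the fraction f with confocally confirmed internal DNA. Next she should titrate each drug in protoplasts, since tolerated doses do not transfer between cell types. Including an impermeant dye during DNA exposure gives the newly leaky fraction d, and comparing probe brightness in leaky and competent cells gives their ratio k. Leakage raises the treated-to-control ratio by about kd/f, which must stay well below the reduction she hopes to see. If f is 1% and k is 1, even 99% intact cells is not enough.

Where no dose qualifies, she should switch drugs or sort intact cells before qPCR. These precautions rest on reasoning from limited animal cell evidence, so she should verify them against images and positive-cell counts. A route can be named once independent inhibitors repeatedly lower internalized DNA.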